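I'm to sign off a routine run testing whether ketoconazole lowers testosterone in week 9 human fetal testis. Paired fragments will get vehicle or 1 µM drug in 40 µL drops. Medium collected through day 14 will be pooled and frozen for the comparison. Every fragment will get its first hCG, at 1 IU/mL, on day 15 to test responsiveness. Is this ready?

A stimulant given to every group makes me pause, because pushing a partly inhibited pathway can restore its output. That is probably how hCG in the base medium can erase the testosterone difference between vehicle and ketoconazole.

But it would have to be present while the measured testosterone was being made. My samples will be in the freezer before any hCG touches the tissue, so it can't affect them.

I'll approve the run unchanged, with 14 days free of hCG and the challenge afterwards. Experience with this model differs between labs, so I'll confirm suppression in the ordinary way, comparing treated pools with vehicle pools from the same fetus.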